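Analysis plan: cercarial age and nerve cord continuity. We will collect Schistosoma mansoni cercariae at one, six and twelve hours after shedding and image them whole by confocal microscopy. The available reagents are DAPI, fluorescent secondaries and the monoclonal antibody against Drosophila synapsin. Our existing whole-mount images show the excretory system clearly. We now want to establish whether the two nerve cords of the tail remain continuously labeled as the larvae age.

All scored specimens will be prepared without Proteinase K. This customary aid to crossing the tegument impairs synapsin staining, probably by digesting the epitope, so we could mistake preparation damage for aging.

Each collection will be mixed vigorously, 1:1, with 8% formaldehyde in artificial pond water and fixed for 2 hours. After rinsing in PBSTx (PBS, 0.3% Triton X-100), larvae will receive 20 minutes in 1% SDS in PBS at room temperature. They will then be rinsed, blocked for 2 hours and given successive overnight primary and secondary incubations at 4 °C, separated by over 2 hours of washing.

A batch will qualify for scoring if its one-hour larvae show the cephalic neuropil, head cords, commissures and both tail cords. Excretory labeling will not count, because flame cells stay bright after digestion that often erases neural tubulin signal. We will report the proportion of animals with continuous tail labeling at each age.

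Faint batches will be repeated with tyramide amplification across all ages. Because protease damage has been described only qualitatively, one spare aliquot will be digested for comparison and excluded from scoring.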